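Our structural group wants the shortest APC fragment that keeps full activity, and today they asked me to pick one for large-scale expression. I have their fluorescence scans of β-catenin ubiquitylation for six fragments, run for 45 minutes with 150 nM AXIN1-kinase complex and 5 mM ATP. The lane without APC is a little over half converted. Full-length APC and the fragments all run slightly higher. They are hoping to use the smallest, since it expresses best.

Over half converted without APC means that AXIN1's kinases leave almost no headroom, so a weakened fragment could pass for full length. Before choosing, I will partly inhibit GSK3 throughout the panel, which hurts APC-free reactions most. About 5 µM CHIR-99021 for 30 minutes should open a roughly sixfold window, though that dose is loosely established and I will check 0 to 20 µM first. Then I will measure poly-ubiquitylated fractions in three independent runs, subtract the no-APC value, and nominate the shortest fragment whose gain matches that of full-length APC.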